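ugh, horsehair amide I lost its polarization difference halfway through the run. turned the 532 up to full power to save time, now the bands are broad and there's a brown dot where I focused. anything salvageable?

That spot is burned and won't recover, but the spectra from before you raised the power are probably fine, as is the rest of the hair. Browning and broad bands mean heat has disordered the keratin, which explains the lost polarization difference.

- Keep the earlier pairs if both polarizations were recorded at low power and the band widths and background stayed steady.
- Exclude everything taken at full power, since damage starts before a mark appears. Broad humps near 1350 and 1580 cm⁻¹ suggest char, although melanin looks similar.
- Move at least a millimeter along the hair, or take a new one, and return to your original power. If the polarization difference comes back, carry on. If it doesn't on a fresh hair, check the polarizer and analyzer settings.

To find a safe limit, start around 0.5 mW at the sample, or lower for dark hair, and take three successive spectra. Step up on a spare piece until the bands begin changing, then work at less than half that power and recover signal with more accumulations.

Melanin absorbs strongly at 532 nm, so use white hair or 785 nm if you can, though black hair can burn there too. To save time on the rerun, measure fewer spots per hair, and finish each by repeating the first polarization to confirm it survived.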